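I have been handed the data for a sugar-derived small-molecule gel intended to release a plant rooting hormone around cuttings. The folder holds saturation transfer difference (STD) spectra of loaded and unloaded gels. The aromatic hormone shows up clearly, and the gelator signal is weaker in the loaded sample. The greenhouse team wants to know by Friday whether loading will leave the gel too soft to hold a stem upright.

Gel fibres have no fixed number of binding sites. They can take in a new component and grow, so I cannot assume that hormone going on means gelator coming off. The weaker signal might reflect more free gelator, or slower release from tighter fibres. It fits a softer, stiffer or unaltered gel, and neither the hormone's size nor its exchange excludes incorporation.

So what I need most is to locate both compounds. I will check that the unloaded control has the same total gelator, since swapping some for hormone would dilute it. Once intensities stop changing, I will take fully relaxed proton spectra with a coaxial standard and calculate each solid fraction as 1 − visible/total.

I also need carbon-13 cross-polarisation magic angle spinning spectra, on wet gel so that I do not precipitate the hormone myself. Broad hormone peaks would suggest it sits in the network. Sharp ones matching the pure powder, with extra diffraction reflections, would mean separate crystals.

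After that, the STD is worth redoing. I will irradiate at 0 ppm, provided only the network resonates there, with a 40 ppm reference, for 0.25–6 seconds. Fitting (I₀ − Isat)/I₀ to STDmax[1 − exp(−kt)] gives me STDmax × k, which suffers less from relaxation and rebinding.

If hormone STD comes with broad solid-state peaks and more solid gelator, I will suspect stiffening. Weak STD without peaks would suggest surface contact, and neither signal would suggest free hormone. Extra dissolved gelator would make me expect softening and look for delayed gelation.

To check incorporation, I will see whether the hormone's proton T₁ values cluster and track the gelator's until melting, and look for strong negative Overhauser effects between them.

The support for all this comes from a single crystalline gelator, so my answer for Friday needs rheology too. I will not make much of a 10% difference.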